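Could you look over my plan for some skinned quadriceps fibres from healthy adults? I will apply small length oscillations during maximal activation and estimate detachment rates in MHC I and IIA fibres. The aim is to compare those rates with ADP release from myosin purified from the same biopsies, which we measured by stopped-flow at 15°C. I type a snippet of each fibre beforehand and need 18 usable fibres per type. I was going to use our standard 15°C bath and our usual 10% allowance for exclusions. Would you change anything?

Your plan is sound. Cool testing becomes a problem when someone wants to know what happens at body temperature but lowers the bath for fear of losing fast fibres. That fear can be greatly overstated for tiny oscillations with suitable handling, and cooling can change the answer. Your comparison, however, is with myosin measured at 15°C, so 15°C is the temperature your question requires. Warming the fibres would speed their kinetics and confound the comparison.

Go ahead with your standard protocol. Check the bath temperature beside the fibre, and match pH and ionic strength to the stopped-flow buffer as closely as is practical. Set the same sarcomere length in every fibre, activate to a steady plateau, and record the frequency sweep. Compare tension before and after it, rejecting fibres that lose over 10% or fit poorly.

Your allowance gives 18/(1 − 0.10) = 20 fibres per type. Since you know the types before mounting, you need no extra rig time for the scarcer one. Report the rates as applying at 15°C.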